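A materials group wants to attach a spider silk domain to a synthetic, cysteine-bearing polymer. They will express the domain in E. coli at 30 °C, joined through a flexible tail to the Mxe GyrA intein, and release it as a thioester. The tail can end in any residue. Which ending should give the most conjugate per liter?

Follow the molecules from synthesis onward. The cells make E moles of fusion. Its intein is already active, so water can cut the junction, leaving an unreactive acid. Only a fraction S survives until harvest. Added thiol releases a fraction T of the survivors, and a fraction L of those couples. Therefore:

Conjugate = E × S × T × L.

Choosing by cleavage rank maximizes T alone. Yet a junction that is reactive toward thiol can also be reactive toward water. With Lys, Arg or Gln, S can approach one half, whereas Gly tends to keep it around nine tenths. Longer thiol treatment can raise T, but it cannot rescue hydrolyzed protein. Cooling raises S at the expense of E.

It follows that the tail should first end in Gly, with cleavage driven by 200 mM MESNA in strong HEPES buffer, pH 7.4, for 12 hours or more at room temperature.

Experience differs among laboratories, so measure each factor. On a thiol-free gel, S = f/(f + i), where f and i are the fusion and free intein intensities, each divided by its molecular mass.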